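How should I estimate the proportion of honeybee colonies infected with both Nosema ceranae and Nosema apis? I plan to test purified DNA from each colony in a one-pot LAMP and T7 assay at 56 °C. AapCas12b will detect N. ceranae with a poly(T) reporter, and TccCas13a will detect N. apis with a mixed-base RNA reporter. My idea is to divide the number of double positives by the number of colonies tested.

That fraction could be inflated, because activated AapCas12b can cut your RNA reporter, with false positives in some labs and none in others. First test N. ceranae target alone in the complete mixture against a blank. An RNA signal could reflect Cas12b, contamination or Cas13a cross-activation, and persistence without Cas13a singles out Cas12b. In that event, detect N. apis with HheCas13a and poly(U), which escapes AapCas12b, and confirm that this enzyme works in your pot. Count double positives only once each species alone lights just its own channel.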